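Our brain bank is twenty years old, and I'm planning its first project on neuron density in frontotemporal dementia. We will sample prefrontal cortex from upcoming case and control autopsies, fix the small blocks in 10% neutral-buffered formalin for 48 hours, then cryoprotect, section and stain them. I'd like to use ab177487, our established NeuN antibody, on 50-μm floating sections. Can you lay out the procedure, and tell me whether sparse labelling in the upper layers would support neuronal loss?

Your established antibody is a sensible choice. It produces misleadingly empty cortex when tissue has spent five years or longer in formalin, which is when I would reach for ab104224. Your blocks will spend just 48 hours there, so the age of the bank has no bearing on them.

1. Sample the same prefrontal area in every donor, keeping block thickness and the fixation schedule constant.

2. Cryoprotect in sucrose, freeze, and cut at 50 μm. Take regularly spaced sections from a random start so that appearance doesn't guide selection.

3. Transfer sections to tubes of pH 6.0 buffer containing 10 mM sodium citrate and 0.05% Tween 20. Heat the tubes for 20 minutes in boiling water, then move them to ice.

4. Quench endogenous peroxidase and block as you ordinarily do. Add ab177487, diluted 1:5,000, and leave it for 18 hours at room temperature.

5. Apply biotinylated anti-rabbit IgG and then avidin-biotin complex, washing between reagents. Give every batch the same 10 minutes in glucose oxidase-nickel-DAB.

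6. Check each run with your normal positive and no-primary sections, since no two labs get identical staining. If the briefly fixed positive section comes out blank, examine the primary, secondary and developer, because prolonged storage cannot be responsible.

7. Mount and code the slides, outline the layers, and count under one set of rules. Record cortical thickness as well, because atrophy affects density.

8. Compare cases with controls of similar age and postmortem interval, treating each donor as one observation.

If the staining controls behave properly, fewer labelled cells in the upper layers support neuronal loss in the usual way, read alongside the tissue's morphology. Keep ab177487 and proceed as planned.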